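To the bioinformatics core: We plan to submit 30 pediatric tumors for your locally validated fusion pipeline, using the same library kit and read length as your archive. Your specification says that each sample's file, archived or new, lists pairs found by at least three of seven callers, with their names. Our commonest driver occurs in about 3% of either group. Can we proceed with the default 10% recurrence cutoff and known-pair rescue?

Thanks for checking. A cutoff based on several programs' history depends on what counted as a sighting. If any lone report qualifies, the most error-prone program can make something rare look routine, and a real fusion gets removed as an artifact.

For that to happen, unsupported calls must enter the frequency table. Ours is built from the files you describe, so each counted patient already has three callers agreeing within a sample. One noisy caller can't raise a pair's frequency by itself. Agreement is being applied before recurrence, and 10% sits comfortably above your commonest driver.

The plan is ready. Send the 30 samples, and we'll run them with the existing table, the default cutoff and the usual rescue of known pathogenic pairs.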